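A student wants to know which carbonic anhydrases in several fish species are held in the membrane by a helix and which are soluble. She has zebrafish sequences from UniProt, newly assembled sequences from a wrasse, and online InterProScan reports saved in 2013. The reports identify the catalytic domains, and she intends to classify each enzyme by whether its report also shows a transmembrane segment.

**Question 1. Does a zebrafish report with no helix establish that the enzyme is soluble?**

It does not. At that time, the service could leave out transmembrane predictions for exact UniProt matches without warning, and a single residue change brought them back. The omission was attributed to licensing, probably because known sequences were answered from stored results lacking licensed tools. Neither normal domain hits nor selecting every application proves that TMHMM ran. She should label these negatives "undetermined", along with those for any wrasse sequence that might have matched an entry.

**Question 2. How can she obtain predictions that were really calculated?**

Her best course is to put the original sequences through TMHMM and SignalP directly, leaving InterProScan to identify domains. If restricted to InterProScan, she should switch off precalculated lookup and, for a local copy, verify that both predictors are installed. Where lookup cannot be disabled, she can substitute one similar amino acid in a duplicate, avoiding the ends, hydrophobic segments and active-site motifs. This defeats exact matching and preserves coordinates, whereas a new header leaves the match intact. She should record the change and reserve the original for all other analyses.

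The problem rests on limited practical observation, with no known failure rate. To test her own setup, she should submit a known UniProt membrane protein with and without a substitution. Helices found only after the edit confirm the omission.

**Question 3. What else must she establish before classifying each enzyme?**

She must check both ends against homologs and transcripts, since an incomplete gene model may have lost its anchor. She must also consider position, because an N-terminal helix may be a signal peptide, whereas a C-terminal helix following the catalytic domain supports anchoring. An enzyme earns the label "predicted soluble" only when its sequence is complete and a verified run finds no anchor.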